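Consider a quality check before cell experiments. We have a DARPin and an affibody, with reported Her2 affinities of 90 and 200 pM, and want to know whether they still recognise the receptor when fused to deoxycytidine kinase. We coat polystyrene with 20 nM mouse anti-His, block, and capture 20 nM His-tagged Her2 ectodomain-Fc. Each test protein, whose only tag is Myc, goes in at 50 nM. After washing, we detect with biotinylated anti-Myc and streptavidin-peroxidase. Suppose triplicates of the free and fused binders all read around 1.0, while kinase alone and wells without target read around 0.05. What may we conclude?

Your format comes from antibody work, and it quietly assumes that the binder ignores the plastic, the capture antibody and the target's tags, and stays bound through washing. It is worth checking that these scaffolds behave that way.

Sticking to the plate or capture antibody would have to supply most of a signal twenty times background. Your wells without target contain both and read 0.05, which rules that out. The test proteins have no His tag for the capture antibody to grab, and the kinase-only result shows that neither the enzyme nor the detection reagents bind the captured target appreciably.

The Fc deserves a closer look, because it is missing from the no-target wells and affibodies descend from an Fc-binding domain of protein A. However, affibodies are made by randomising the very face that bound Fc, and in this one that face has been selected to bind Her2. It would need to retain enough Fc affinity to give a full signal at 50 nM after repeated washes, which is very unlikely. The DARPin has no such ancestry and gives the same result. An unrelated His-tagged Fc fusion would settle the point formally, but your interpretation needn't wait for it.

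The real limit is saturation. At 50 nM you are 250 to 550 times above the reported dissociation constants, and even a binder weakened to 5 nM would occupy about 90% of sites before washing. The kinase also dimerises, so avidity could help the fusions stay bound. This matters for comparing affinities, but not for your yes-or-no question.

You may conclude that both the DARPin and the affibody still recognise the Her2 ectodomain when fused to the kinase, and go on to cells. The equal readings do not establish unchanged affinity, which would need a titration or kinetic measurement, and they do not test kinase activity.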